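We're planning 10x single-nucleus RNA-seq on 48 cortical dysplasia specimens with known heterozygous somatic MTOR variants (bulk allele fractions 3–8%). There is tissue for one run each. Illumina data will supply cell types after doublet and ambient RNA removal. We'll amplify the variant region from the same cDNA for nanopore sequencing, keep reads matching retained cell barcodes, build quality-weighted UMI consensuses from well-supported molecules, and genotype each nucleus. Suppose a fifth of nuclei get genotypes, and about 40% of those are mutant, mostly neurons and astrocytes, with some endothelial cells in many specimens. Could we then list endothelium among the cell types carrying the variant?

Heterozygous variants at 3–8% imply that about 6–16% of cells are carriers, so 40% mutant among genotyped nuclei gives me pause. That is only 8% of all nuclei, however, and could arise if mutant cells yield more MTOR RNA and are preferentially genotyped. Endothelium is more surprising because it comes from mesoderm. A mutation arising before gastrulation could reach both lineages, so I can't reject it on ancestry alone.

How else could a mutant molecule acquire an endothelial barcode? Nanopore errors should be largely suppressed by well-supported UMI consensuses, and doublet removal should catch most endothelial nuclei captured with a neuron or astrocyte. But homogenization also releases cytoplasmic RNA, including that of large mutant neurons, into the suspension. A free MTOR transcript entering an endothelial droplet receives a valid barcode and UMI, amplifies normally, and gives an accurate mutant consensus.

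Ambient correction doesn't rescue me here. It adjusts the Illumina count matrix, while the nanopore amplicons come from the original cDNA, which still contains those molecules. Matching retained barcodes lets them straight through. With only a fifth of nuclei genotyped, I expect most calls to rest on one or two molecules, so one stray transcript could decide the genotype of an RNA-poor endothelial nucleus. Recurrence across specimens is no reassurance, since every preparation releases its own mutant RNA.

The reads that would measure this background belong to empty droplets, and the barcode filter discards them. I would keep them, which costs no tissue, and test within each specimen whether endothelial mutant counts exceed those expected from the ambient mutant abundance and each nucleus's estimated contamination. Any excess would merit DNA confirmation, for example in endothelium microdissected from diagnostic blocks, if those exist.

As planned, the risk that these calls are ambient RNA from mutant neural cells is too high, and I would not list endothelium as carrying the variant.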